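Seeing collagenase in a protocol, a hasty reader would expect little collagen in the mass spectrum, since the enzyme makes fragments that standard searches overlook. In digests of basement membranes, the thin supports beneath cell layers, collagen IV nevertheless ranks near the top. Its enzyme-resistant end domains probably supply the signal.

The same reader would reject alkaline extraction of bacterial DNA for a sequencing preparation that requires double strands, because alkali pulls strands apart. Yet certain alkaline extracts sequence well after clean-up. Enough DNA persists or pairs again, and nobody knows how. In both cases, knowing what a treatment destroys says too little about what it leaves detectable.

Consider this request to our imaging facility.

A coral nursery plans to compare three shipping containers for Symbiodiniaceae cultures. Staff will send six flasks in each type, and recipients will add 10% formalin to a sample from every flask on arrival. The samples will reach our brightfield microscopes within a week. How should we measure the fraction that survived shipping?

Here too, processing appears to remove the very property of interest, although an assay may need only something that withstands it. Formalin is the counterpart of the enzyme and the alkali, and the candidate survivor is the cells' ability to bar a dye. Rejecting dyes would leave us counting whole-looking cells, which could flatter a container that kills without breaking them.

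The comparisons justify only a pilot. The specific basis, which is narrow and has no known mechanism, is that Symbiodiniaceae fixed alive in 10% formalin reportedly exclude trypan blue, while cells that died beforehand stain.

Please supply healthy cells, heat-killed cells and a known mixture, fixed and stored like your samples. We add two volumes of 0.4% trypan blue to three of suspension for five minutes. If the controls read correctly, we make eight chamber counts per flask and report the golden-brown fraction as alive on arrival.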